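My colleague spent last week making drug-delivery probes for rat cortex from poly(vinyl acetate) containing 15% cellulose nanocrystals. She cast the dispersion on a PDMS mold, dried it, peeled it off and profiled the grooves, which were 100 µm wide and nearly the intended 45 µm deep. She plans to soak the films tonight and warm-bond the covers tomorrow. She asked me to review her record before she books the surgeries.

The profiles cannot qualify these probes, because cast-and-peeled grooves lose half to three quarters of their depth during soaking and bonding. She should recast and press the dried film, still on its mold, between PTFE sheets at 90 °C for one hour, treating the cover likewise on its slab. Cross-sections after bonding will show whether the shape held. She also needs channels about 50 µm wide, since a softened 100 µm roof can stick to the floor in tissue despite pressing. That width has little animal evidence behind it, so she should confirm flow after implantation.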